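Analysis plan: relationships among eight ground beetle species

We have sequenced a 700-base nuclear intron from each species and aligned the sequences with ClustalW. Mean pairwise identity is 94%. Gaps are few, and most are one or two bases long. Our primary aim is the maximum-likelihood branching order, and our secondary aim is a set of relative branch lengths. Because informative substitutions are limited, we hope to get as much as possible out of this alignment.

The primary tree will be inferred with gaps treated as missing data. A column-by-column indel model would extract more signal from a correct alignment, but 94% identity does not ensure that ours is correct. ClustalW tends to merge unrelated bases into shared columns, which the model must explain with false histories. That can erase its entire topological advantage and leave it a few percent behind.

Relative branch lengths will come from a separate indel-model run, since its advantage on normalized branch scores can survive alignment error. We will first confirm that single-base gaps predominate, because longer gaps are counted as multiple events.

The expected topological difference is small and rests on limited simulation evidence, so we will check it:

1. Simulate families on known trees, strip their gaps, and realign with our ClustalW settings, matching the intron's identity and gap content after realignment.
2. Run both methods on the true and realigned versions.
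3. From the proportions of correct topologies, calculate 100 × (indel − missing) / max(indel, missing), bootstrapping over trees for an interval.

Only a clearly positive realigned result will change our primary method.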